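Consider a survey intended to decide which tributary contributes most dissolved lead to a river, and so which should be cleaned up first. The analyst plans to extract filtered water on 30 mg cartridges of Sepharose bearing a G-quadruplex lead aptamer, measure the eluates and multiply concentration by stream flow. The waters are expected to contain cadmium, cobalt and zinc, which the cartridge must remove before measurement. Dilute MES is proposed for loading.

The ranking depends on what the cartridge retains, and that depends heavily on the loading medium. In 50 mM MES, lead is retained without being separated from cadmium and cobalt, and it binds to control DNA as well. Good lead recovery therefore says little about selective extraction.

Replace MES with 5 mM MgCl₂ alone at pH 6.0. Avoid combining it with a familiar buffer, as a Tris, sodium and potassium mixture at pH 7.4 holds lead on control DNA even with magnesium present. Then validate each water as follows.

1. Adjust the water to the magnesium medium. Prepare 1 mL aliquots, both unspiked and spiked with 30 ng each of lead and the likely interferents.
2. Cool the aliquots and the medium to 4 °C, and condition aptamer and poly-T cartridges with 5 mL each.
3. Load the aliquots on both sorbents, collecting the flow-through.
4. Pass five 1 mL portions of cold medium through each bed. A single portion discriminates less well between the sorbents.
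5. At room temperature, apply three 250 µL portions of 1 mM EDTA, pH 6.0, halting the flow for seven minutes with each. Cold, continuous elution needs about 5 mL.
6. Measure the metals in all fractions by an element-specific technique. Percentage recovery is 100 × (mass in spiked eluate − mass in unspiked eluate) / 30 ng.

In clean solution, expect about four fifths of the lead from the aptamer and a tenth from the control. Cadmium, cobalt, nickel and zinc wash away, whereas copper elutes with lead. River water lowers recovery to around 60%, and its selectivity cannot be inferred from standards. Applying a clean-solution recovery factor would understate the lead loads.

Rank the tributaries once each water gives about 70–80% recovery, with interferents and control lead below about 15%. For any that falls short, adjust the wash or rescreen the medium before calculating its load.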